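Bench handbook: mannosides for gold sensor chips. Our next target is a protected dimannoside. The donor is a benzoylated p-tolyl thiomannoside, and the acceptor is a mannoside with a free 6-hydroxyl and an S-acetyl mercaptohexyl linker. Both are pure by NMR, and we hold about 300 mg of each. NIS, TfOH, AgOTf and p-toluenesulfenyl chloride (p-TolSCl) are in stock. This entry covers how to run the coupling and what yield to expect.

Activate the donor before the acceptor enters the flask. The linker is a thioester, and a promoter chosen to attack the donor's sulfur probably attacks this sulfur too. Adding NIS/TfOH or p-TolSCl/AgOTf to the mixed partners can give almost no product, even with a primary alcohol.

Begin with a small pilot. Equivalents refer to the donor.

1. Stir the donor alone in dry dichloromethane (0.1 M) over activated 4 Å sieves for 30 minutes, because water would destroy it once activated.
2. Cool to −78 °C so that the reactive intermediate will last.
3. Add AgOTf (3 equivalents) in 1:1 ether/dichloromethane directly to the solution, and stir for five minutes to disperse it.
4. Add exactly 1.0 equivalent of p-TolSCl by microsyringe. Any excess would remain to attack the acceptor. The color should fade within seconds.
5. Confirm by TLC that the donor is gone, usually within ten minutes. This is the essential checkpoint, since the linker's safety depends on the promoter being spent. If color or donor lingers, stop and check the reagents.
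6. Only now add the acceptor (0.9 equivalent) in dichloromethane, slowly down the flask wall so that it arrives cold.
7. Warm to −20 °C over an hour. Once the acceptor is consumed, neutralize with diisopropylethylamine and remove solids through Celite.
8. Purify, confirm the mass, and find the S-acetyl signals near 2.3 ppm (proton) and 195 ppm (carbon), because acceptor can vanish without coupling.

Yields around 70% are possible, but plan on 50% until the pilot supplies your own figure. The evidence covers few substrates, and attack on the thioester is inferred. If the activated donor decomposes before the acceptor arrives, use an imidate donor or introduce the sulfur after coupling.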